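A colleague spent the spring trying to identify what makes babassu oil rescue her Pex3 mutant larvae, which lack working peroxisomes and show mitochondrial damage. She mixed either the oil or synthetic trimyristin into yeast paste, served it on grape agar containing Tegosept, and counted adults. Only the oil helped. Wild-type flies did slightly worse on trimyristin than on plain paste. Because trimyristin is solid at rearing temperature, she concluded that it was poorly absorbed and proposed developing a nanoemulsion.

The nanoemulsion is premature. A high melting point does not establish failed delivery, and the wild-type losses suggest that the preparation has adverse effects. Her agar adds Tegosept, or nipagin, which can injure mitochondria. In these mutants, the two burdens could cancel a real benefit even though the oil succeeds on identical plates. That mechanism is unproven, and evidence of masking is confined to one mutant, so she should check directly.

She should feed plain paste, trimyristin and oil on fresh agar with and without Tegosept, changing nothing else. Both genotypes need every diet, initially on five plates of 25 first-instar larvae each. She should also record microbial growth.

On each agar, trimyristin's benefit is its survival advantage over plain paste. Subtracting the benefit with Tegosept from the benefit without it measures masking, with uncertainty estimated across plates.

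An advantage on Tegosept-free agar would show that her existing preparation suffices there. Equal improvement on all diets would show only that Tegosept is harmful. If trimyristin still fails, uptake deserves attention alongside purity, dose and combinations.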